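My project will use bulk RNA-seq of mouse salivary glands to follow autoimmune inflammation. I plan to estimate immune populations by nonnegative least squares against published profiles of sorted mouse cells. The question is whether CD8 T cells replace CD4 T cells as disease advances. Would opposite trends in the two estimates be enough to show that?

No, because the fitting itself can produce opposite trends. The known cases are human thyroid carcinoma and uterine carcinosarcoma, with TCGA sequencing fitted against array references. There, the likely explanation is that a few hugely overexpressed genes, amplified by squared error, trade signal between the similar CD4 and CD8 profiles. For mouse glands, take that as a prompt to look.

After your normal reference trimming and fit, work out Pearson's r between the subsets across glands. Leave the fit alone when r is over -0.3. When it is -0.3 or less, try letting each gland nominate its most expressed remaining signature gene. Cut all nominees from every gland and every reference, refit, and repeat until r is over -0.3. Check that genes distinguishing the subsets are left, and report what you cut with r before and after.

This is feasible, but isn't established as more accurate. Losing the anticorrelation would neither validate the fit nor rule out replacement, since you pruned until it weakened. Reserve tissue from each mouse for CD4 and CD8 staining, and base the replacement claim on those counts.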